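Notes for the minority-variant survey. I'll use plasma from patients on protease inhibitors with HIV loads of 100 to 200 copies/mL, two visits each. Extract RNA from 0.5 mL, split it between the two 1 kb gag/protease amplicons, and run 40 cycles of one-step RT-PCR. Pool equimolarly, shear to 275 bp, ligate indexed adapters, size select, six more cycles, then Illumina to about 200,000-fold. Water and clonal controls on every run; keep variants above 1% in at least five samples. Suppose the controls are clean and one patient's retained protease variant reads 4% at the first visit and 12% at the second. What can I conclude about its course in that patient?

Let's count the genomes behind those reads. Half a millilitre holds 50 to 100 copies, so each amplicon receives at most 25 to 50. After extraction losses and incomplete reverse transcription across 1 kb, we might amplify roughly 5 to 25. With 25 templates, 4% is one molecule and 12% is three. Even with 50, we are comparing two with six, which a constant 8% could easily produce. Sequencing to 200,000-fold just rereads their descendants.

Would the error cancel because we treat both visits alike? A consistent primer bias might, but each visit is a separate random draw, with its own uneven early amplification. Our controls also differ from the plasma in the crucial respect: water has no templates and a clone has no mixture to missample. Finding the variant in five samples supports its existence, but doesn't validate either frequency.

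So we cannot conclude that the variant rose, let alone tripled. It was detected at both visits, and could have been stable, rising or falling. To resolve 4% from 12%, we need a few hundred independently sampled genomes per visit, which means concentrating roughly 10 mL or more of plasma, or using higher-load samples, and counting templates with molecular identifiers added during reverse transcription.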